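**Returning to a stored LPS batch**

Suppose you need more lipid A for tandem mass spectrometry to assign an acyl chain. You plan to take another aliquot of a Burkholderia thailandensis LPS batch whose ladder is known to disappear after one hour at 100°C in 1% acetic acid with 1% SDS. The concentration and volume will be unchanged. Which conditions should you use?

**Assessment.** The usual hour is appropriate. Incomplete release becomes a concern when you take up a strain you have never hydrolyzed, because success with other members of a species does not ensure that it will cleave. Such a strain deserves a pilot on a silver-stained gel, followed by stronger acid and SDS if its ladder survives.

Your aliquot comes from material that already meets that test. Loss of the ladder shows that this very batch cleaves under the conditions you intend to use. Another titration would consume LPS without changing your choice, while harsher treatment could remove phosphate, aminoarabinose or the acyl chain you want to assign. The second hydrolysis method and damage controls that accompany escalation are also unnecessary here.

**Action.** Mix the stock thoroughly, withdraw the aliquot and note the batch number with a reference to its existing gel. Heat it in 1% acetic acid and 1% SDS at 100°C for one hour, wash out the detergent as usual, and take the recovered lipid A to the spectrometer.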